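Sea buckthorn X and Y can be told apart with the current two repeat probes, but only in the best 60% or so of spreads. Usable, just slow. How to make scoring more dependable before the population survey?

I'd add a third probe in its own colour, so that X and Y each have a positive identifier. Y-specific and X-enriched satellites have been published for sea buckthorn, so try whichever your pair lacks, and validate it on known males and females from several populations.

First, though, look through 20 failed spreads. If signals are faint, move the weaker probe to Cy3 or use several labelled oligos per repeat. If cytoplasm or overlaps are the trouble, adjust the enzyme digestion, and if bands merge on overcondensed chromosomes, shorten the pretreatment.

For the survey, select spreads under DAPI before viewing the probes, and call each plant from three to five agreeing cells. Even at 60%, that means imaging only about five to eight.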